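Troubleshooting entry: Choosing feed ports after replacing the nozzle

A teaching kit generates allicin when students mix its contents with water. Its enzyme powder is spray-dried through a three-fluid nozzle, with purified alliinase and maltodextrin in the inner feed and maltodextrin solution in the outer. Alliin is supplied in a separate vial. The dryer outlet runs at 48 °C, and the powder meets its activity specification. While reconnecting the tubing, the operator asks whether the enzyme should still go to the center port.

The alliin has its own vial, so it never enters the dryer. Keep the enzyme connected to the center port, dry as before, and run the usual activity assay.

Port choice becomes a concern when alliin and alliinase share a droplet. Then alliin belongs inside and enzyme outside, because the reverse wastes substrate, probably by letting it diffuse to active enzyme in the slowly drying core. These droplets contain nothing for the enzyme to convert, so no allicin can form early and there is no reason to exchange the feeds.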